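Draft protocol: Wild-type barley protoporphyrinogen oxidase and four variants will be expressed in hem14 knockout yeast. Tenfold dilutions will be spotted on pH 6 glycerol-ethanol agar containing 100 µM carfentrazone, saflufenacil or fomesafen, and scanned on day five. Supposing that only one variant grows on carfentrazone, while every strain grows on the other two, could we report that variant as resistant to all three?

Comments: Different agents are all being delivered alike, which can silence any that needs other conditions. In mice, a protein vaccine can look inactive when injected into muscle to match an mRNA vaccine, possibly because it loses its structure, yet work when given abdominally.

Your equivalent of the injection site is the plate. It suits carfentrazone, so that result would support resistance. Saflufenacil is stronger in acid, probably because it enters cells uncharged, and fomesafen can spare yeast at either pH despite inhibiting the enzyme potently. You would be claiming resistance to two treatments that even wild type survives.

Each herbicide needs its own pH and dose, possibly hundreds of times its enzyme IC50:

1. Prepare pH 3 and pH 6 media, acidifying after autoclaving and cooling.
2. Titrate wild type on both. Good starting points are 500 µM saflufenacil at pH 3 and 100 µM carfentrazone at pH 6.
3. Retest variants where wild type is almost fully suppressed, against controls of equal pH and DMSO content.
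4. If nothing suppresses wild type, assess that herbicide with purified enzyme or whole plants.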